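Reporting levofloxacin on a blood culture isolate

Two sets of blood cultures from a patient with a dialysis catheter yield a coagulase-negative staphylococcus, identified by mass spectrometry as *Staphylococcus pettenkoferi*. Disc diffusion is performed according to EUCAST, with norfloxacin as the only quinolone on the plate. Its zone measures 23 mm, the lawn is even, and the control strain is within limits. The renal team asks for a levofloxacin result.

The general rule for staphylococci allows a norfloxacin zone of at least 17 mm to be reported as "susceptible, increased exposure" (I) for levofloxacin. However, *S. pettenkoferi* normally gives about 36 mm. A resistant isolate can lose more than 10 mm and still pass comfortably. Good control results cannot show that a cutoff suits a species poorly.

First, with the identification secure, judge the zone against the species' normal size. This is the step that matters most. At 23 mm, the isolate is about 13 mm short.

Second, leave levofloxacin pending and determine its minimum inhibitory concentration (MIC). A passing zone under roughly 30 mm is a cautious trigger. For bloodstream or bone infection, consider an MIC whatever the diameter. Isolates that fail the screen also deserve one if the drug is needed, since some resist norfloxacin alone.

Third, interpret the MIC. Under EUCAST version 15, values above 1 mg/L are resistant, and values above 0.001 up to 1 mg/L are I. If no test is available, report "not determined" and give the reason.

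Fourth, confirm any disagreement with the screen by another method, such as a gradient strip after broth microdilution. Sequencing *gyrA* and *parC* adds support. Confirmed resistance takes precedence over the disc.

The evidence for this precaution is thin, and the 30 mm trigger is unvalidated. To check it, plot norfloxacin zones against levofloxacin MICs for your own *S. pettenkoferi*, taking one isolate per patient. Look for isolates between 17 mm and the main cluster, and place the trigger near that cluster's lower edge. The miss rate is the number of resistant isolates that pass divided by all resistant isolates. Most passing screens are correct, and the usual rule still holds for well-validated species such as *S. aureus*.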